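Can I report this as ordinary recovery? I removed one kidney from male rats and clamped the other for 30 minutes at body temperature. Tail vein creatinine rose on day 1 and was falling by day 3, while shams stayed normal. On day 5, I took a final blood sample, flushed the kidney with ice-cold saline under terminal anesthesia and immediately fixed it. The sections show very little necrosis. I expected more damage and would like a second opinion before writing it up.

Yes, that is the expected course. Thirty minutes of warm clamping is a mild insult in this model. Creatinine rises on day 1 and is falling by day 3, and necrosis has largely cleared by about day 5.

The detail worth checking in such protocols is when the cold saline goes in. If it replaces the blood at the start of ischemia and the kidney is then reperfused, injury can be worse and last longer than with clamping alone. Laboratories disagree about that effect, so people using such a flush should test it against an unflushed group and a 4 °C preservation solution.

Your flush came after the last blood sample and directly before fixation. It could not have changed your creatinine values, and there was no time for necrosis to develop from it. You need no extra groups.

Plot creatinine over time against shams, report the differences with confidence intervals, and have the sections scored blind. Describe the result as mild, reversible ischemic injury, and list the flush under tissue collection.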